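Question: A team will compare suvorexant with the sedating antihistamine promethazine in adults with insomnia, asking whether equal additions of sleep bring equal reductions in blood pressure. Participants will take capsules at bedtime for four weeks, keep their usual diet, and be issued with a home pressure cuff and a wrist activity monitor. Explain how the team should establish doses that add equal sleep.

Model answer: The handiest measure, wrist activity, is one step removed from the property being matched. Such measures also respond to other traits, and a difference in those can be mistaken for the property itself. For example, one lung cell culture may seem slower at transporting particles, possibly only because they must first cross a thicker film of liquid.

The other trait here is a tendency to rest without sleeping. If promethazine increases it more, the monitor will overcredit that drug. A smaller fall in blood pressure would then be wrongly taken to show that something besides duration is at work.

This needs testing for these drugs and devices. The grounds for suspicion are that piezoelectric scoring of mice, which also relies on stillness, can overestimate sleep unequally between drugs, notably under doxepin, probably by including quiet wakefulness. Equal movement-based gains cannot establish equal duration.

The team should record sleep by EEG/EMG in a subset under placebo and both drugs, at the intended doses and bedtime, with balanced order and washout. It should adjust doses until confidence intervals for the differences in total and NREM sleep exclude any substantial fraction of the gain.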